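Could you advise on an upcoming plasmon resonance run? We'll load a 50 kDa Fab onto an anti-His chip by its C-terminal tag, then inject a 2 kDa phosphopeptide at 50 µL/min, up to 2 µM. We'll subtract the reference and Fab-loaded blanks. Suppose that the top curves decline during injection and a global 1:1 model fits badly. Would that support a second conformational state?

Before adding a state, consider that both models assume a fixed amount of material on a surface where it is only lightly tethered. Adhesion that suffices during preparation can fail in the next liquid, and the data then describe a changing surface. In wetting experiments, ionic liquid can lift the very carbon film being tested, leaving droplets on the support beneath.

Your vulnerable film is the Fab. The instrument follows mass, so losing one Fab in a hundred wipes out roughly a quarter of the full peptide response. You could end up interpreting missing protein as a conformational change, while the 1:1 fit would probably overstate kd.

With single-His capture, antigen binding itself seems able to release Fab, though the mechanism isn't established. Your blanks see no antigen and leave this uncorrected. Rule out peptide sticking to the reference, then analyse the two phases independently. Keep association only up to the plateau, fit an exponential for kobs, and get ka from the slope of kobs against concentration. Fit dissociation with an offset that may go negative, and calculate KD = kd/ka. If the residuals still curve, repeat with biotin capture.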